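Can a method win for the wrong reason? Brain images are smoothed by averaging neighbouring points, and smoothing confined by anatomy averages fewer of them. Under a score that penalises averaging, it can come first without its anatomical knowledge helping at all.

Likewise, people sorting briefly flashed symbols may do better by shape than by meaning. If the least visible symbols share a shape, seeing nothing probably becomes a clue, imitating superior shape processing. Both contests need matching on an incidental advantage.

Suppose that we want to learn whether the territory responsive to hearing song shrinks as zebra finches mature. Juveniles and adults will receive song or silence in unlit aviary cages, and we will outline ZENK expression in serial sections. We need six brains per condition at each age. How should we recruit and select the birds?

These groups may differ in how they act as well as in what they perceive, and a marker sensitive to action will favour the more active. Movement is the incidental advantage here, as lighter averaging and uneven visibility were above. It induces ZENK beside the song nuclei, so if juveniles move more, growing calmer could be mistaken for losing auditory territory.

Darkness is no safeguard, because song can still make half or more of zebra finches hop. Select on measured stillness. Run an infrared pilot at each age, find the fraction p remaining awake, silent and still in each condition, and recruit about 6/p. Count hops, steps and wing movements blind, including the hour before testing. Choose a cutoff from resting controls before inspecting sections and apply it throughout. Report exclusions, and compare the ages on the difference between still listeners and still controls.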